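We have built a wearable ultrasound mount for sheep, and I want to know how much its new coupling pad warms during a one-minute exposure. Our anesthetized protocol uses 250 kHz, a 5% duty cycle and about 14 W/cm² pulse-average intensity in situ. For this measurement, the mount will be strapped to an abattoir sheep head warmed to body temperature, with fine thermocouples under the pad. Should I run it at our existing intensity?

Run it at the full existing intensity, because that is the exposure whose heating you want to measure. Reducing the output animal by animal becomes necessary when conscious sheep are sonicated, since they may shake their heads at settings that cause no injury. An abattoir head cannot feel or react, and turning the output down would simply understate the warming. Record a stable baseline, sonicate for the whole minute, and follow the cooling. As usual, check for thermocouple heating artifacts and note that the tissue has no blood flow.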